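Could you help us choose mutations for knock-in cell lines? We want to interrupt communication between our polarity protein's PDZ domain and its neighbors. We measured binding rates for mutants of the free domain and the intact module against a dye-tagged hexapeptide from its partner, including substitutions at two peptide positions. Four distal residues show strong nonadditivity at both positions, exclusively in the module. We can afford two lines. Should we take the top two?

Hold the editing order until you have ranked them with a longer piece of the partner. Your scores describe complexes with a tagged hexapeptide. Even strong hits found at both positions can drop to nothing when native sequence is added, with hardly any affinity change, so you could build both lines around a hexapeptide-specific effect.

1. Buy native fifteen-residue peptides with matching substitutions. Test wild type, all four candidates and a couple of null sites in both protein formats.
2. Derive each Kd from off and on rates assigned to the same conformation, and document that assignment.
3. Score RT ln[(Kprotein-only × Kpeptide-only)/(Kneither × Kboth)], with subscripts showing what is mutated. Scores below zero mean the pair hurts binding more than additively.
4. Find module minus free domain for each length. Repeat full sets, propagate errors, and discount differences below around 0.2–0.3 kcal/mol.
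5. Choose among residues whose difference holds with both ligands. If none does, these data don't justify either line.

Support for this length effect is limited, so your candidates may survive. Should they fail, unlabeled competition at both lengths will help distinguish dye from sequence.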